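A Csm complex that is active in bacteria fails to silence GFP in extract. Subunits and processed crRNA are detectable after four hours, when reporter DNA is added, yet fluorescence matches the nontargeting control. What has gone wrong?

My best bet is the four-hour head start. Pre-expression helps Cascade, but can leave an active Csm complex showing no repression. The reason is unclear and systems may differ, so repeat with all plasmids added together, alongside your current schedule, each with its own nontargeting control. Also confirm that this exact guide works in bacteria, is antisense to the GFP mRNA and matches your extract reporter. If it targets late in the transcript, include guides near the ribosome binding site, since late sites may not repress.

If that fails, there may be too little assembled, active complex. Detectable subunits and processed crRNA show that expression and Cas6 work, but don't establish assembly. Add a short labelled target RNA to the four-hour reaction and look for guide-dependent cleavage on a denaturing gel, alongside the nontargeting control.

If it cuts, the reporter is probably outrunning the complex, or the site is buried in the full transcript. Lower reporter DNA five- to tenfold, use a weaker promoter if it is driven by T7, and try other early sites. Compare early rates as well as endpoints. If the control is dim after pre-expression, the extract is running down, so skip the wait or add fresh mix with the reporter.

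If it doesn't cut, check assembly by pulling down a tagged subunit and looking for its partners and crRNA. Rebalance expression if any are missing. If the complex is intact, try 37°C and titrate magnesium. Complex purified from bacteria is a good fallback.

Also check what the bacterial assay measured. Immunity can depend heavily on Csm6 or Cas10, so restore Csm6 if you omitted it.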